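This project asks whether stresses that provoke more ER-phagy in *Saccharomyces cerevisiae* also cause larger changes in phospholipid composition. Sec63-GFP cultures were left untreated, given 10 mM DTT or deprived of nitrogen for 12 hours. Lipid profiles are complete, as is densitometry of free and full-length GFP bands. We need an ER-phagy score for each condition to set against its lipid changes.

**Score.** We will obtain the score by imaging vacuolar delivery. DTT at this dose can block vacuolar proteases, leaving delivered Sec63-GFP at full length. Band ratios could thus misorder the stresses and invert their apparent relationship with lipid change. No established factor corrects this.

**Acquisition.** We will repeat the 12-hour treatments with a red vacuole lumen marker and outline cells and vacuoles. After background subtraction, we will calculate:

Delivery = (vacuolar GFP / whole-cell GFP) in treated cells − the same ratio in untreated cells.

Because this index is unvalidated and responds to vacuolar pH, we will check its ordering by electron microscopy of ER inside vacuoles.

**Exclusions.** We will neither count autophagosomes nor subtract an *atg7Δ* baseline. In this species, DTT produces ER whorls that enter the vacuole directly without core Atg proteins, so either step would discard real uptake.

**Interpretation.** Lipid changes will be plotted against delivery, with cleavage reported separately. Any association will be descriptive and confined to this dose and time, since these stresses also affect lipids in other ways.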